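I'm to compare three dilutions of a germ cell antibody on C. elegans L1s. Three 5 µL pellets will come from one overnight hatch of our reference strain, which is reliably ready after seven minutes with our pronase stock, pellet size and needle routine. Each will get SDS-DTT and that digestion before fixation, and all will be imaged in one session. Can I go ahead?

Day-to-day laser drift would be the obvious concern, but a single imaging session removes it.

I do notice a fixed time for opening several samples to a probe. When their coverings yield at different rates, the slowest admits least and looks falsely weak. In L1 staining this arises between strains, since one can be ready in 7 minutes while another, for no known reason, needs 15–30. A borrowed time could then make a good antibody dilution seem inadequate.

But that needs larvae that digest differently from those on which the time was set. Mine are that very strain, from one hatch, with the same pellet size, enzyme and handling. No tube has a slower strain in it, so the established time applies. I'll give all three seven minutes, stop with 900 µL of L-15 containing serum, and wash, fix and stain as usual.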